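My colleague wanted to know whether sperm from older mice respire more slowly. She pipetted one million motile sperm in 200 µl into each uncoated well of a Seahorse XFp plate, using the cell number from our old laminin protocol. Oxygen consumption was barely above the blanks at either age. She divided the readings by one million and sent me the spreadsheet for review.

These sperm were unattached, so only about 1% occupied the 2 µl measuring chamber. That explains the faint signal and makes her per-cell values roughly 100-fold too low. She can leave them swimming, but should repeat with about eight million per well. Despite the crowding, mixing replenishes oxygen between readings and rates stay steady, which she should confirm in her own traces. Afterward, she should mix each well, count a sample, and divide the measured rate by (sperm per µl × 2 µl) before comparing ages.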